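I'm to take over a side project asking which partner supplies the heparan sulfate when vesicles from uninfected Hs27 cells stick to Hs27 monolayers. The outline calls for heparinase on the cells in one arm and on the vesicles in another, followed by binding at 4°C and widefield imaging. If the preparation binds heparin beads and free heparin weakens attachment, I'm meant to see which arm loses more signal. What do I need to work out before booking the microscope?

The phrase "loses more signal" has to go. In this Hs27 pairing, digestion of either surface increases cold attachment by a factor of about 2 to 2.5. The preparations do bind heparin, and heparin does block them in part, but adding a soluble mimic and taking away native heparan sulfate are different tests. Other labs' results are mixed, so my mock controls will have to tell me whether the increase holds at our bench.

The camera is where I could most easily spoil this. A control exposed to nearly full scale leaves nowhere for a doubled signal to go. Both arms could hit the ceiling and seem to have changed very little.

For the cell arm, I'll use 1.2 milliunits/mL of heparinase I with 0.6 milliunits/mL of heparinase III at 37°C for an hour, next to buffer-only monolayers. Spare coverslips get immunostained to show that the heparan sulfate came off. Then I'll cool the cells and bind labeled vesicles at 5 × 10^10 per mL for an hour at 4°C.

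For the vesicle arm, the enzymes drop to 0.6 and 0.3 milliunits/mL, respectively, overnight at room temperature. I'll carry a mock aliquot through the same incubation, repurify both, and put each on chilled, undigested cells at 2 × 10^10 per mL for 1.5 hours.

Everything then gets washed and fixed. At the microscope I'll find the brightest condition first and keep it clear of saturation, making sure a several-fold change in either direction would be readable. Those settings stay put for all the paired repeats. Since the arms use different doses and times, each gets divided by its own mock.

The effect of digesting both partners together isn't established, and my question doesn't require it. I'll treat one surface at a time and rewrite the aim as measuring the direction and size of the change in each arm.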